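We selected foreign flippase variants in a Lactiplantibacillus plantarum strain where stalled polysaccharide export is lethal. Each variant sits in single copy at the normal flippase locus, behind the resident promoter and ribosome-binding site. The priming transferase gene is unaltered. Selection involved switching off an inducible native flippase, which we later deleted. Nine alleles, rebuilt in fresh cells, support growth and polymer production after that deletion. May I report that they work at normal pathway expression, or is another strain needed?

Go ahead and report that all nine support growth at normal pathway expression. A second background is needed when hits were selected with the initiating enzyme under an inducible promoter, which can let weak flippases survive even though control output looks normal. Your priming transferase kept its own regulation throughout, and the variants were already at native dosage. The inducer controlled only the spare flippase, whose deletion also excludes leaky rescue. Present growth and polymer per cell mass beside the wild type as usual. Another strain would repeat conditions you have already tested.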